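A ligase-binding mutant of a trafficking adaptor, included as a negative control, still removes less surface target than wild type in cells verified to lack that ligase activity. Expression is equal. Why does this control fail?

Most likely the mutation disrupts more than binding to that one ligase. If that were its only effect, mutant and wild type should behave alike once the ligase is gone.

In a trafficking adaptor, I'd first check whether the same site recruits sorting machinery. Mutating the βTrCP-binding serines of HIV-1 Vpu, for example, can also disrupt binding to the clathrin adaptors AP-1 and AP-2, though how much that matters for its activity is unsettled. Compare AP-1 and AP-2 co-IP with your two proteins. If the mutant binds less, fuse a clathrin-binding box to both. Closing the gap points to lost clathrin recruitment.

Another suspect is a related ligase using the same site. PY motifs, for example, recruit several NEDD4 family members, so wild type can switch to a paralogue while the mutant loses them all. Compare their co-IPs for the relatives your cells express, then deplete the candidates together. If the gap closes, the mutant is a valid control for recruitment of the whole family.

Next, consider how the activity was removed. An inhibited or catalytically dead ligase can still bind wild-type adaptor and act as a scaffold for trafficking machinery. If the protein is still there, repeat the comparison after knocking it out or down.

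The mutation could also impair the adaptor itself by altering its folding, location or target binding, none of which equal expression rules out. Changing a tyrosine, for instance, can destroy an overlapping sorting signal. Compare localisation and target co-IP, and if either differs, try a single substitution elsewhere in the binding site.

The quickest way to separate these is to measure target ubiquitination in your ligase-deficient cells with empty vector, wild type and mutant. Add 100 nM bafilomycin for about four hours to preserve the modified target, lyse in hot 1% SDS with 20 mM N-ethylmaleimide, and dilute tenfold before immunoprecipitating. Extra ubiquitination with wild type points to another ligase, whereas equal ubiquitination favours scaffolding or a sorting defect. If that leaves it unresolved, compare the two adaptors' partners by IP and mass spectrometry.

Meanwhile, use empty vector as your baseline and judge ligase dependence by comparing wild-type adaptor in deficient cells rescued with active or catalytically dead ligase. Do this across a few adaptor doses, because heavy overexpression can recruit partners that normally contribute little.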